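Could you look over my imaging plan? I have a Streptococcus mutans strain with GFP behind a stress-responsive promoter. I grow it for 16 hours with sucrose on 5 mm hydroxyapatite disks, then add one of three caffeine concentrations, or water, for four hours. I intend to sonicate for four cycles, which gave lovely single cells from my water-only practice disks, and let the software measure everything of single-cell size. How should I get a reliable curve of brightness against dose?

Set the sonication using your hardest-to-disperse caffeine group before collecting that curve. Four hours of caffeine can toughen a biofilm, apparently by inducing GbpC, a lectin that ties cells to surrounding glucan. Your four cycles will probably leave chunks that the software rejects. If they hold the strongest responders, the curve will flatten, although that bias is inferred and needs checking.

1. Run extra disks at every dose, including zero, for 4, 8, 12 and 16 cycles. Put each in 750 µl of buffered saline in an ice-cold cup horn, at full amplitude, with 10 seconds on and 10 seconds off.
2. Take three or more transmitted-light fields with the size filter disabled. Calculate the share of cell area in objects larger than pairs, bearing in mind that thick chunks hide cells.
3. Adopt, for all doses, the lowest cycle number that breaks up the most stubborn group. Twelve is a reasonable first guess.
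4. Check that the share is similarly small everywhere and that water controls retain their brightness and viability.

Then measure GFP per cell.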